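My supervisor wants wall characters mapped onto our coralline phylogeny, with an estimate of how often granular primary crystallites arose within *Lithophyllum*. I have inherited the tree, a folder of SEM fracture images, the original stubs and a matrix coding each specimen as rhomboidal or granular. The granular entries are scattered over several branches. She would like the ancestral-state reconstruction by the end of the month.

A single *Lithophyllum* thallus can show both states, depending on where it is imaged. Plates that are regular rhomboids in the hypothallus often appear as grains in the perithallus, and usually in the epithallus. Running this matrix unchanged could turn differences in imaging position into evolutionary origins.

So my first task is to add a tissue column. Any entry from upper or unidentifiable tissue goes back to the microscope. I will locate the basal cells, or prostrate cells overgrowing a buried conceptacle, and examine the outermost wall layer between adjacent filaments. Each new code needs face-on views in several cells, where rhomboids should measure about 0.3–0.4 µm. Specimens without usable hypothallus become missing data for this character. Only then will I reconstruct ancestral states, keeping published epithallial and meristem scores separate.

Support for this approach is thin, and findings vary among laboratories. I will check it by imaging both hypothallus and perithallus in some sequenced vouchers. The outgroups need their own hypothallial images, since I cannot assume that rhomboids there are unique to our clade.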